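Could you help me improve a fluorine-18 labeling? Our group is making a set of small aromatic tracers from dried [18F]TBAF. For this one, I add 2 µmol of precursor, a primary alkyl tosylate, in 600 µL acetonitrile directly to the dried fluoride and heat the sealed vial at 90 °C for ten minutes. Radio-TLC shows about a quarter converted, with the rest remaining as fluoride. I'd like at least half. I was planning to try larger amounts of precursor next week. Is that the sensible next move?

Yes, go ahead with a loading series.

There is a reason to hold off when labeling aryl boronates with a copper complex in n-butanol and dimethylacetamide. In that chemistry, combining everything at once can cost about half the conversion, so you would stir the fluoride with copper for five minutes before concluding that precursor was short. Your precursor is an alkyl tosylate, which fluoride displaces directly. The reaction has no copper and no transmetalation, so that concern does not apply.

1. Prepare runs at 2, 4, 8 and 12 µmol. Calculate each mass in mg as µmol × molecular weight / 1000, and dissolve each portion in 600 µL of dry acetonitrile.
2. Dry the fluoride the same way each time, with the same amount of base. Residual water slows substitution, while excess base can consume tosylate through elimination or hydrolysis.
3. Add the precursor straight to the fluoride and heat at 90 °C for ten minutes, as you do now.
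4. Cool, quench and measure conversion by radio-TLC. Check how much activity stays on the vial wall, because the plate shows only what was in solution.
5. Repeat the series with another batch of fluoride, and choose the smallest loading that reliably meets your target.
6. If conversion levels off too low, stop adding precursor. Review the drying and the amount of base, and look for precursor breakdown in the HPLC UV trace.
7. If you also vary the heating time, choose the time t, in minutes, that maximizes conversion × 2^(−t/109.7). This accounts for the activity lost to decay while you wait.
8. Run a full preparation under the chosen conditions. Confirm identity by HPLC co-injection with the nonradioactive reference, measure the isolated yield, and check that purification removes the additional tosylate and its by-products.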